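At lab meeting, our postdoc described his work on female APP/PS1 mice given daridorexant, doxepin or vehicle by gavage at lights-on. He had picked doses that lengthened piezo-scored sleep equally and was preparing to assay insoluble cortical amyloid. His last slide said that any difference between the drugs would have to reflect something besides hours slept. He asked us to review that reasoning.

Doxepin is a sedating antihistamine, and piezo sensors can score the quiet wakefulness it produces as sleep. His daridorexant mice may therefore be getting more real sleep despite equal readings. He should record EEG/EMG in a subset of all three arms under the same regimen, then compare total and NREM sleep directly between drugs, separating light from dark. Unless the confidence intervals exclude differences that are substantial relative to the gain, he needs to rematch doses by EEG. Meanwhile, hours slept remains a possible cause of any amyloid difference.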